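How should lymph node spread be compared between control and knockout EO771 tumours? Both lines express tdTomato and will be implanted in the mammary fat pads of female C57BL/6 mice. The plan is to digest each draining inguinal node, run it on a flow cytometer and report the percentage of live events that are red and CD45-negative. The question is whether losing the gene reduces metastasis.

That gate cannot be trusted to contain only tumour. In this model, tdTomato accumulates on follicular dendritic cells (FDCs) in the node's B-cell follicles, and these stromal cells also lack CD45. Their signal is substantial and similar whether tumours spread readily or poorly, so it can hide a knockout effect. Subcapsular sinus macrophages contain the reporter too.

Section scoring is the recommended fix, although it has not been compared with flow cytometry.

1. Harvest at matched primary tumour sizes, recording days since implantation.
2. Fix the nodes and cryosection at least three levels, since small deposits can fall between cuts.
3. Stain with CD21/35 for FDCs, IgD for follicles and DAPI for nuclei.
4. Exclude the net-like red signal on FDCs and any signal inside macrophages, adding a macrophage marker if needed.
5. Count intact, nucleated, reporter-filled cells without CD21/35, looking in the subcapsular sinus and deeper.

Separating FDC signal from tumour cells matters most, so base the knockout comparison on these counts.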